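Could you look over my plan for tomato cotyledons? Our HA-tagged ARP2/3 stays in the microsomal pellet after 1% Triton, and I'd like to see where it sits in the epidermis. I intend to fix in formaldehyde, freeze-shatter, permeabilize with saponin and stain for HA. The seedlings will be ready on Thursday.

Add an MBS crosslinking step. Your pellet doesn't predict retention during staining: aldehyde-fixed ARP2/3 can wash away, and saponin is an unproven safeguard.

Make 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9, with 0.05% Triton. Give the cotyledons 20 minutes in this with freshly diluted 400 µM MBS, then an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. After washing and shattering, you can use 0.1% Triton. Support is limited, so pilot tomato with and without MBS, including untagged seedlings and judging only cells that actin antibodies entered.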